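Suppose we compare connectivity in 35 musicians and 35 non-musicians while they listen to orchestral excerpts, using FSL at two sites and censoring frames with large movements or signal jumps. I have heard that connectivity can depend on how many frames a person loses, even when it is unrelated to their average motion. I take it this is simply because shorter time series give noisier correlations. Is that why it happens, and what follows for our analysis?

Start with how the numbers are made. A listener supplies N frames, of which S are censored, leaving a proportion P = (N − S)/N. Mean motion, M, is the summed displacement of the retained frames divided by N − S.

No censored frame enters that sum. Two listeners can therefore share the same M when one has lost almost nothing and the other a third of the scan. Finding connectivity unrelated to M does not establish that it is unrelated to S or P. Resting data processed with CONN do, at some sites, pass on M and fail on frame loss.

That argument shows how the check can miss a dependence, but not what creates one. Your explanation is plausible: people who lose many frames may have noisier estimates, or biased ones. In a small sample, though, the correlations might also come from one or two unusual people. Nor need a listening task in FSL show the same pattern. The method therefore has to test for the dependence directly, whatever its source.

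After denoising, compute connections among 1,000 fixed grey matter voxels. Within each site, correlate each connection across listeners with M, S and P. If N is the same for everyone, S and P carry the same information. Permute listeners to build null distributions, and seek more than 95% overlap with the observed ones, a customary threshold.

Exclude listeners with corrupted images, failed normalisation or P below Q1 − 3 × IQR for the whole dataset, then recompute all three checks. At a site that still fails, you can remove the lowest-P listeners one at a time and recheck, remembering that the eventual pass is partly a product of your stopping rule. If a few removals do not suffice, changing the denoising is worth a try.

Check the pooled sample too, since it can fail on P when both sites pass. Compare musicians with non-musicians once those choices are fixed.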